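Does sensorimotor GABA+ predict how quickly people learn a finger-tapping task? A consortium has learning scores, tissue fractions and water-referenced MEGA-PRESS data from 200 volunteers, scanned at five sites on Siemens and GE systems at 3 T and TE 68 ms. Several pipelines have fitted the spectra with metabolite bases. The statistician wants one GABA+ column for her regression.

Her slope depends on what that column contains. Near 3 ppm, data = GABA + M + X + baseline + noise, where M is macromolecular signal, roughly equal to GABA, and X is a separate feature at 3.2 ppm.

With M unmodelled, least squares rewards a broadened GABA curve, which also captures some fraction k of X. The estimate becomes approximately GABA + M + kX. The residual shrinks, but variation in kX unrelated to learning dilutes the slope. Selection must therefore rest on other evidence.

1. Most importantly, inspect mean components by vendor. Reject curves covering 3.2 ppm and baselines bulging at 3.0 ppm.
2. If possible, model M explicitly (Gaussian, 3.0 ppm, 14 Hz full width at half maximum, two protons) with a stiff baseline. Sum it with GABA and reinspect.
3. Multiply each pipeline's estimates, uncorrected for tissue, by global median/site median.
4. Because real GABA increases with grey matter fraction, calculate Spearman correlations with it, omitting bivariate outliers. Bootstrap volunteers and drop clearly weaker pipelines.

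This benchmark only indirectly reflects accuracy. Fix the choice before regressing the learning scores.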